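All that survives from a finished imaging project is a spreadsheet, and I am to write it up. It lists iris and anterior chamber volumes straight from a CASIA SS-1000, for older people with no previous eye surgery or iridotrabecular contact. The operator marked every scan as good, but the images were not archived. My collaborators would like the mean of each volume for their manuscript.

Simply averaging the columns would understate the iris. Automatic boundaries usually leave out part of the root, which pigment obscures, and often the pupil margin, which is hard to distinguish from the lens. Good scans are affected too.

With images I would correct those boundaries. Without them, my best option is to add about 3-3.5 µL to the iris mean. I will also multiply the chamber mean by 0.99, although that hardly matters by comparison. Both go in the manuscript as estimates, beside the raw readings.

Individual eyes vary, so I will repeat any calculation that uses iris volume with additions from 0 to 8 µL. A conclusion that fails within that range must be called tentative.

These allowances are not established across software versions or populations. I will ask whether similar patients have stored scans from the same version. If so, I can extend their outlines to the ciliary body junction and pupil margin, fix the posterior iris, recess and lens boundaries, and use the mean corrected-minus-automatic difference instead.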